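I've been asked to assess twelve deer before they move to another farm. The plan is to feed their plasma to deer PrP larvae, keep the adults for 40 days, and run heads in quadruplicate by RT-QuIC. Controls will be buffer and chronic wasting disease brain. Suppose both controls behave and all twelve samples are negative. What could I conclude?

My negatives would come from one material and my proof of sensitivity from another. Silence is informative only if a true positive of the same kind would have registered. Brain can't promise that for plasma, so I might clear an infected deer.

In fact I could conclude nothing about infection. Infected blood leaves these flies without detectable seeding, yet speeds their climbing decline and death. Its prions may be scarce or propagate differently.

I'll add matched plasma from confirmed infected and uninfected deer, and non-PrP flies with the same driver. I'll track climbing in three vials of 15 mated females per condition, and deaths three times weekly. Significantly faster decline than with uninfected plasma, only in PrP flies, will be a presumptive positive needing confirmation in the deer. Since field sensitivity is unknown, no effect in either genotype will be reported only as "not detected".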